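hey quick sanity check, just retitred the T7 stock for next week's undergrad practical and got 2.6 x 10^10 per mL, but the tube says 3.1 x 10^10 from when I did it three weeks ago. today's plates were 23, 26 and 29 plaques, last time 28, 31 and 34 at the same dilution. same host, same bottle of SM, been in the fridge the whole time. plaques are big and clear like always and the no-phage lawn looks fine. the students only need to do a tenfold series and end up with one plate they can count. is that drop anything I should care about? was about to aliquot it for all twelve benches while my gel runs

No, that drop is nothing to worry about, so go ahead and aliquot. You counted 78 plaques in total today and 93 last time, and counting noise alone is about 10% on each, before any pipetting error. Those titres are indistinguishable, and even a real 16% drop would barely show in a tenfold series.

Label the tubes 2.6 x 10^10 with today's date. If the students plate 100 µL, they should get about 26 plaques at 10^-8, so have them plate 10^-7, 10^-8 and 10^-9 to allow for wobbly pipetting. For a first step of 100 µL into 900 µL, 250 µL per bench gives everyone a second go, and 3.5 mL covers twelve benches plus two spares. Keep the aliquots in the fridge as before.

On the day, remind them to change tips between dilutions, and watch the incubation time. T7 plaques are usually countable after three to four hours at 37 °C and can merge overnight, so refrigerate the plates at that point if the class is counting later.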